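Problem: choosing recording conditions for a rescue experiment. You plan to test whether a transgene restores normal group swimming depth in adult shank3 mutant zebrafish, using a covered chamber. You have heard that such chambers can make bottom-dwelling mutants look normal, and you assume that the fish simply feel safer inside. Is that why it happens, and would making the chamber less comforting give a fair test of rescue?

Most people would first turn up the chamber lamp and check that wild types still swim normally. That relies on an unproven explanation and on controls that cannot reveal the problem.

Enclosure reduces or eliminates bottom-dwelling in nrxn2 shoals and brings out surface-dwelling in nrxn1 shoals, while wild types show no evident change. Relief of anxiety is a reasonable guess for the first response, as is abnormal processing of the surroundings for the second, but an altered reaction to light would fit both. A brighter chamber therefore cannot be assumed to stand in for an open room. Your shank3 fish may not share this sensitivity. If they do, an ineffective transgene could yield fish that look normal inside the chamber.

1. Prepare wild types, mutants without the transgene and mutants with it, preferably as siblings. Start with about four shoals of ten per group in each of two settings.
2. For the exposed setting, put an uncovered, clear tank in the centre of the room, with ceiling lighting near 400 lux and a light panel 40 cm behind it.
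3. For the enclosed setting, use the covered chamber with black panels and constant overhead light. Keep the same tank and water depth, and use fresh shoals or counterbalance the order.
4. Give five minutes of acclimatisation and film from the side for ten. Score the top, middle and bottom thirds, so that a move from floor to surface is not mistaken for recovery.
5. Using shoals as replicates, estimate each mutant group's gap from wild types and test whether it changes with setting. Compare the two mutant groups directly, and report both settings.

Claim restored depth only if the transgene corrects a defect that non-transgenic mutants show in the same setting, and the confidence intervals for transgenic fish exclude a meaningful difference from wild types in both.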